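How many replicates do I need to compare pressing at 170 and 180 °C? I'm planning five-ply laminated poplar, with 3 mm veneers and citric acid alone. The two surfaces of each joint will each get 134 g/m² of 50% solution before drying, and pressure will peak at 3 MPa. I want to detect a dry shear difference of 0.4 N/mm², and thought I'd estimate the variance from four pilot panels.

Best answer: Before counting panels, look at the step that both groups share. You're applying a reactive binder as though it were an ordinary glue, on both sides. If a shared step makes samples fail, it can swamp the factor under study, and replication won't recover the comparison.

That is the danger here, because two fully coated poplar faces delaminate severely when citric acid is the only binder. The mechanism is unknown. Your pilot would describe the scatter among broken joints, and testing only the pieces that survive sawing would flatter the strength. You might also decide that temperature makes no difference simply because both groups fail.

Change the lay-up first, so that every bond line has one coated face and one bare face. Keep 134 g/m², but spray only the upper sides of sheets one to four. Mark them, dry at 60 °C for six hours, and stack them facing up under an untreated fifth sheet. With staged pressing at 180 °C, expect somewhat under 3 N/mm². Then run your pilot at both temperatures, average the specimens within each panel, and use the standard deviation between like panels in your power calculation.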